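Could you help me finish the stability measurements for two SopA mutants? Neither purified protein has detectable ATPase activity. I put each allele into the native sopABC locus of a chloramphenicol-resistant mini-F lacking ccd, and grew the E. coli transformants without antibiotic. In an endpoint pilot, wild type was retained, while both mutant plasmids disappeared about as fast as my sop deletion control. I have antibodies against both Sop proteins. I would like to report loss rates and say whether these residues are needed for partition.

Sample your existing strains early and often, because an accurate rate depends on counting plasmid-bearing cells while they are still common. At 5% loss per generation, their share halves in about fourteen generations.

Keeping the partition genes beside their centromere can mislead when a biochemically weakened allele looks nearly stable. Such an allele needs retesting with the operon supplied from a second plasmid. Your mutants already disappear about as fast as the deletion control, which sets the ceiling for loss through absent partition. Their defect is in plain view, so go ahead with the ordinary assay.

1. Grow several independent cultures of each mutant, wild type and the deletion control with chloramphenicol.
2. Wash the cells, dilute them into drug-free medium and plate a starting sample on nonselective agar.
3. Plate again about every five generations for twenty to thirty generations. Carry wild type longer, since its losses will be rare. Work out generations from viable counts and dilutions.
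4. Patch colonies onto chloramphenicol agar to find the plasmid-bearing fraction, F. Calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n), where n is the number of generations elapsed.
5. Report each rate with its uncertainty and its ratio to wild type, next to the deletion rate. If wild type yields no plasmid-free colonies, give an upper bound for its rate and lower bounds for the ratios.
6. Compare Sop protein levels by immunoblot and check plasmid copy number. SopA represses its own operon, so a substitution could also disturb expression.
7. Test DNA binding, SopB binding and self-association before blaming the ATPase defect specifically.

If the time courses agree with your pilot and the controls are normal, you can conclude that both substitutions disable partition at the native locus. Avoid ranking the two if neither can be distinguished from the deletion.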